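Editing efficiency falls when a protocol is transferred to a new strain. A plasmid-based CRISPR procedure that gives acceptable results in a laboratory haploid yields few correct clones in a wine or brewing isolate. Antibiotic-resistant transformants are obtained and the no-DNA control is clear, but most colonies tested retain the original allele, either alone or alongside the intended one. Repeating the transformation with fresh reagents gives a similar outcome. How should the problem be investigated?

The likeliest cause is extra copies of the target, since industrial isolates are often polyploid and uncut alleles can template repair. Start by sequencing the parental locus, which also reveals the second suspect, polymorphisms in the guide site, PAM or homology arms. Redesign around conserved sequence if needed.

Next, restreak mixed colonies and genotype several descendants. Separation of alleles indicates mosaicism, which 24 to 48 hours of extra selective growth often resolves. Persistent mixtures suggest partial editing, so use several micrograms of donor with 500 bp arms and a disrupted PAM, or retransform a cured partial clone.

Also compare guide and guideless plasmids without donor. Similar counts suggest weak cutting or repair from an uncut homologue. If the sequences match, try another guide or Cas9 promoter, keeping marker-assisted replacement as the fallback.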